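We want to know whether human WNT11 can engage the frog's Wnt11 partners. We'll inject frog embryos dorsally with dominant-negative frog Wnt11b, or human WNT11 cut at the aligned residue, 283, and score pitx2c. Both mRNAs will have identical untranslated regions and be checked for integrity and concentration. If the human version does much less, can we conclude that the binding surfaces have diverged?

Unequal mRNA quality would be the obvious suspect, but your checks cover it. The harder problem is that you are judging two whole proteins by their fragments. Equivalent cuts can impose unequal costs, so an apparent species difference may belong to the cut you chose.

Human WNT11 ending at 283 accumulates poorly, probably owing to instability. Its weak effect would look like poor recognition even if binding were perfectly conserved, so that conclusion wouldn't follow.

These orthologs favour different endpoints: stopping 12 residues sooner makes the human inhibitor stronger and the frog one weaker. Add a human construct ending at 271, and others nearby if you can, without extra tails. Give siblings equal doses, including full-length WNT11 and the frog inhibitor. Measure the human proteins through a common epitope, relative to a loading control. Separate absent pitx2c, which indicates inhibition, from bilateral pitx2c, which suggests overactivity. Base your species comparison on a truncation that both accumulates and inhibits.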